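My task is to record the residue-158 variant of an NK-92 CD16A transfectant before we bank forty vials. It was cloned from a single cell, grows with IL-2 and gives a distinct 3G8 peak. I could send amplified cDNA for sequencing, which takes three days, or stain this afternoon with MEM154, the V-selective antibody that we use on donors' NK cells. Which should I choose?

People would first ask whether the culture is a mixture of different transfectants, but single-cell cloning deals with that.

The quick route, though, borrows its standard for "positive" from another cell type. Responders differ in how much it takes to get a visible result, and those that fall short look incapable. I remember that some embryonic neurons spread evenly over stripes of a guidance protein at a dose that repels their neighbours, and reveal their own response only with about five times more.

Our staining rule was made for primary cells, whose CD16 signal is tenfold to a hundredfold above that of NK-92 transfectants. I could put F on forty vials of V.

Even with a good 3G8 peak and flawless donor typing, MEM154 can be weak on a V transfectant, probably for want of receptor. I'll spend the three days. The amplicon must span residues 48 and 158, and I'll include a no-reverse-transcriptase tube and the parental line, which keeps its native FCGR3A. Until the reads arrive, the record will say that the variant is undetermined.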